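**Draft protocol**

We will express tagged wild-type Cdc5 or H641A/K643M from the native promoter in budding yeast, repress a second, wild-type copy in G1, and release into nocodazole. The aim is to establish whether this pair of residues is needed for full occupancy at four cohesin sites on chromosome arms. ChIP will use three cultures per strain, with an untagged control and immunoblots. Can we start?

**Comments**

This mutant alters only part of a binding surface, and such proteins often go on binding. Indeed, expect it to keep some 50–70% of the normal signal. That misleads anyone who treats it as having no docking, because the remainder seems to need another explanation. Removing docking takes changes to the peptide-binding cleft.

Your question, though, is whether these two residues are needed for full occupancy. A reproducible fall answers yes, whether it stops at two thirds or reaches background. This is exactly the allele to use, so go ahead.

1. Process the strains together and compare protein levels as planned.
2. Calculate (mutant − untagged)/(wild type − untagged) from ChIP/input.
3. Report a fraction reliably below one as a requirement for this pair in full occupancy.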